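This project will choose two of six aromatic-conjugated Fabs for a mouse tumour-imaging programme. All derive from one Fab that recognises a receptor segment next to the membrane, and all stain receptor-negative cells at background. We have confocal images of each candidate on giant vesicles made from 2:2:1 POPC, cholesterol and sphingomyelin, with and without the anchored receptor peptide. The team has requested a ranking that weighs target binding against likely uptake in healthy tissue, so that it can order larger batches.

The ranking will wait until the vesicles reproduce the specificity seen on cells. Aromatic conjugates can bind bare lipid without any epitope, and cholesterol encourages this, probably because its small headgroup exposes hydrophobic sites. Cells are probably protected by their glycocalyx. The existing images could therefore exaggerate both targeting and off-target risk, leading us to advance or reject the wrong candidate.

1. We will prepare peptide-free vesicles with x = 0, 1, 2, 3, 4 and 5 mol% DSPE-PEG2000 as a substitute coat. POPC and cholesterol will each make up 0.4(100−x) mol%, and sphingomyelin 0.2(100−x) mol%. Lipid dye will replace a little POPC.
2. We will apply the stickiest candidate and the parent Fab separately at 250 nM for 15 minutes. The readout will be equatorial membrane intensity divided by background for at least 20 vesicles per condition, with 1 indicating no detectable binding.
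3. We will adopt the lowest PEG content that brings the candidate down to the parent's background. This is the decisive step, and any new lipid mixture will require it again. We anticipate about 3 mol%.
4. We will add anchored peptide to that mixture in organic solvent, at one per 250 lipids, before electroformation.
5. Every protein will be tested on coated vesicles with intact peptide, no peptide, or a mutant with critical residues changed to alanine.
6. Coated POPC vesicles with epitope, probably needing 5 mol% PEG-lipid, will be the positive control. The parent may bind these yet miss the epitope in cholesterol-rich membranes, which alone will not count as failed reconstitution.
7. Candidates that bind only intact epitope will be ranked by signal, and the leaders checked on receptor-positive and receptor-negative cells.

These starting values come from one Fab with two modifications. Coated vesicles need not match cellular affinities, and uptake in healthy tissue must still be measured in the animals.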